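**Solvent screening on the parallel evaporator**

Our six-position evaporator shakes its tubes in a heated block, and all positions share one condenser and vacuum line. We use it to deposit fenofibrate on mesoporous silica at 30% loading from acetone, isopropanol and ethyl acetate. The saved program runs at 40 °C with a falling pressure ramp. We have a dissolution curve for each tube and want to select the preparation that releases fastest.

The shared vacuum line keeps every tube boiling cool, so this screen omits temperature, which can matter more than solvent. Cool evaporation tends to leave crystals and slow release.

1. Run each solvent separately, vented through the condenser, at its normal boiling point. Start with ethyl acetate at 77 °C. Heat probably holds fenofibrate in solution while it enters the pores.
2. Disable the ramp until all visible liquid has gone. Pressure fixes the boiling temperature, so heating the block alone will not do.
3. Finish with 30 minutes below 10 mbar, then measure residual solvent, because pores retain liquid.
4. Rank the powders by two-hour, non-sink dissolution, which also exposes precipitation. Include a tube from the saved program, since this advice comes from rotary evaporation and needs confirming here.
5. Use diffraction and calorimetry before and after storage. Isopropanol tends to leave more crystals, and powder from acetone can start well and then deteriorate.
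6. Reduce the loading only if hot processing falls short, since doing so adds bulk to each dose.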